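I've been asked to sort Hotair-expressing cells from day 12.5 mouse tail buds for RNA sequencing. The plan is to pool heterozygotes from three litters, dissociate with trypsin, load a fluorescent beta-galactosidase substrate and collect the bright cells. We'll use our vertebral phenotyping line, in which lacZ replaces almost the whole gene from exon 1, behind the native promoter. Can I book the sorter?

I'd be borrowing an allele built to destroy a gene and trusting it to label cells. Those uses can conflict, because the more of a gene one cuts out, the more chances there are to lose internal sequences that help it get expressed.

Here the label would have to work without the first intron and some of the first exon. Whether their loss is to blame is untested, but the near-complete Hotair replacement does fail as a reporter, even though it gives the vertebral phenotype. The smaller replacement starting in exon 2 reports faithfully. With our line I would probably collect background fluorescence and sequence it under the name of Hotair.

So no booking yet. I'll first stain about five day 12.5 heterozygotes with X-gal for up to 24 hours, alongside wild-type littermates and a proven lacZ line, and check for the RNA in wild types of the same stage. If the control is blue and the RNA is there while our heterozygotes stay blank, as I expect, this line stays with the skeleton work and I'll request an exon 2 allele for sorting.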